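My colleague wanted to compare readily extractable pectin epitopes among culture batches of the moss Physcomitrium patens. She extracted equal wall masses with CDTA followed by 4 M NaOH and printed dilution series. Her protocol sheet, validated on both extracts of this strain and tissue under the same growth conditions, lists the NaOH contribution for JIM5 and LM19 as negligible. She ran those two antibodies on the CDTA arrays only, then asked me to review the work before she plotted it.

Her allocation is sound. Leaving pectin antibodies off the alkali extract causes trouble when the wall holds on to its pectin through the CDTA step. Spikemosses do this, releasing even their homogalacturonan epitopes mainly in NaOH, so a CDTA-only profile can make them look nearly free of pectin. For such material I would insist on probing NaOH with every pectin antibody, including JIM5, which can still bind after 4 M alkali. For an untested plant, I would ask for a pilot on both extracts.

Physcomitrium, however, is a true moss, whereas spikemosses are vascular plants, and this moss gives up its pectin more readily to CDTA. What settles the matter is that both extracts have already been checked with her antibodies, strain, tissue and growth conditions. Further NaOH arrays would spend antibody on a question that has been answered.

I told her to go ahead with the plots, using background-corrected, unsaturated spots that represent equal starting wall mass, and to label the values as relative CDTA-extractable epitope signals.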